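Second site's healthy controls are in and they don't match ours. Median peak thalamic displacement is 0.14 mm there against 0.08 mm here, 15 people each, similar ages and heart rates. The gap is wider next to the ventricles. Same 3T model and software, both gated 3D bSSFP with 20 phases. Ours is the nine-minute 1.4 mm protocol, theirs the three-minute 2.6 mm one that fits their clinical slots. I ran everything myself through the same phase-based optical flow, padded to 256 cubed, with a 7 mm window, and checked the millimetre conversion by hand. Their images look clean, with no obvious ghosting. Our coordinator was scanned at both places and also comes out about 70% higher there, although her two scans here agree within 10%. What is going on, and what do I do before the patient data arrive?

My best bet is that their 2.6 mm voxels are inflating the estimate. Phase-based optical flow can read high above about 1.8 mm, even with matched matrix and smoothing. Your coordinator's scans argue strongly against a population difference.

The mechanism isn't settled, but the causes I'd consider, in order, are:

1. Partial volume with CSF. At 2.6 mm, more tissue voxels contain bright, pulsating CSF, whose intensity changes can be read as motion, so mixing need not average displacement down. This fits the wider gap near the ventricles. Eroded masks should help.
2. Filters defined in voxels. Even with a 7 mm window, the pyramid filters may cover nearly twice the physical distance in their data, pulling in ventricular motion. Padding to 256 cubed doesn't equalise voxel size, so resample to a common spacing, though that won't restore lost detail.
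3. Different temporal sampling. Twenty reconstructed phases can hide different true resolutions, which changes the measured peak. Compare TR, segments and view sharing, and match them if possible.

The quickest test is to reduce your 15 controls to 2.6 mm by cropping k-space, ideally from complex data, and rerun them exactly as you ran theirs. If your median climbs towards 0.14 mm, resolution explains it. Then interpolate those degraded images back to 1.4 mm and rerun. Any excess that disappears comes from the processing grid, while what remains reflects lost resolution. If degrading changes little, scan your coordinator with both protocols in one session to separate protocol from site.

Before the patients arrive, I'd adopt one protocol at 1.8 mm or finer at both sites. Your 1.4 mm one would preserve your controls, while 1.8 mm with more acceleration or a smaller slab may fit their slots. Rescan controls wherever the protocol changes. Fix one pipeline, with thalamic masks kept at least 5 mm from the ventricles where possible, and check agreement in three to five people scanned at both places.

If a gap remains or they can't change protocol, compare patients with their own site's controls and include site in the model. Avoid a single correction factor, because the bias varies with location and could change with ventricular size, mimicking a disease effect. Neither protocol is ground truth without a known motion test.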